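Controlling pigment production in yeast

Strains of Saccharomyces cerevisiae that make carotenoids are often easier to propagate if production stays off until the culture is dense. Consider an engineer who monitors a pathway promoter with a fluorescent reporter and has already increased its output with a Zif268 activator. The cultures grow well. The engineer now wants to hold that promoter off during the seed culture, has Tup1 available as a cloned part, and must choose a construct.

Any protein that recognises a short DNA sequence also finds that sequence elsewhere in the genome. A site of length L occurs about 2G/4^L times in G bases, giving roughly 90 matches for nine bases in yeast. Stray activation may be tolerated, whereas silencing a single essential gene can stop growth. This probably explains why Zif268 can be harmless in an activator yet prevent pickable colonies when fused to Tup1 or the Sin3 C-terminus. Moderate expression from a centromeric plasmid is no protection.

The engineer should therefore use TetR, which recognises a 19-base operator and allows normal growth with the same domains. The fusion consists of TetR, a linker containing an SV40 nuclear localisation signal, and Tup1, expressed from the HAC1 promoter. Four tet operators are inserted into the pathway promoter, and repression is measured against that modified promoter without repressor. Tetracycline at 50 µM should release it.

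The growth evidence is qualitative and does not extend to other hosts or longer zinc-finger arrays. Colony growth should be confirmed in the production strain itself.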